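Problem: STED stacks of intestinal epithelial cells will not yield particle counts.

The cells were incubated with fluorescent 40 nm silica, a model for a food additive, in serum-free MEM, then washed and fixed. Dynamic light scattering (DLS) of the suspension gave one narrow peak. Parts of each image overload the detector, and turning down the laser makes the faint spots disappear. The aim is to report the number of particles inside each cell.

Repeat the exposure with stock freshly diluted into medium containing 10% fetal bovine serum. Without serum, silica can form micrometre-sized agglomerates on membranes, which DLS and analytical centrifugation miss because they examine only the suspension. Adjusting settings will not rescue the count, since these masses saturate the detector and lack the intensity dips that watershed segmentation needs. Evidence for this remedy comes from one lung cell line, so image a pilot coverslip of your own exposed cells. Proceed if you see separate spots without large surface clumps. Otherwise, lower the dose.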